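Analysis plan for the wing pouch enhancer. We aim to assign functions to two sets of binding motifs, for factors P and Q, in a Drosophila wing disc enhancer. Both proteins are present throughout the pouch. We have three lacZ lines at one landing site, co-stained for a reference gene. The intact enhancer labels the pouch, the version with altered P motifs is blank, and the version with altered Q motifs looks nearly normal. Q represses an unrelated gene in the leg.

Q shares cells with P and represses elsewhere, yet its motifs seem dispensable here. A strong repressor would look just like this if P were blocking it, and losing that protection would explain the blank line without any activation by P. We will therefore assign neither role until we have a fourth line with both motif sets mutated.

All four lines will be stained together and normalized to the reference gene. We will calculate Q mutant minus intact, then double mutant minus P mutant.

If the first difference is near zero or slightly negative and the second is clearly positive, we will conclude that the P motifs prevent repression through the Q motifs, though they may also activate. Two positive differences will indicate ordinary repression opposing an activator. If the double stays blank, P will remain a plausible activator, with untested repressors not excluded.

P knockdown will not substitute for this line, since both explanations predict lost staining. We will check the edits for overlapping sites and attribute roles to sequences until the proteins are independently identified.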